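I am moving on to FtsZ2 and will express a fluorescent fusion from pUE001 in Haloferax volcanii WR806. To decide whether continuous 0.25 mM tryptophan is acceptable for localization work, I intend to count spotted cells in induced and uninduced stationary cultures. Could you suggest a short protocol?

Measure brightness and persistence too. For FtsZ1, similar counts hide a roughly tenfold brightness gap between transient uninduced pUE001 spots and longer-lasting induced pTA962 foci. FtsZ2 may differ, so test it directly.

Grow three-day cultures with 0 or 0.25 mM tryptophan, dilute into matching media, and image at 0, 12 and 18 hours with fixed, unsaturated settings. If foci persist in both, confirm localization independently. If they persist only with inducer, try tryptophan-free precultures and gentler induction, then repeat. If neither keeps foci and induced cells are clearly brighter, use continuous induction.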